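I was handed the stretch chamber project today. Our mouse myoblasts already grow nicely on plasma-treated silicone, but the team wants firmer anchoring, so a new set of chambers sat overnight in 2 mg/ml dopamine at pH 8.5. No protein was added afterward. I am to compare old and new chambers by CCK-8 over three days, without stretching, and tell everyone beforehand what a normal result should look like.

My first instinct is that firmer anchoring means more cells, but this silicone already supports them. Contact with a polydopamine layer slows division, although free polydopamine doesn't. So I should forecast a higher signal for about 12 hours, then a lower one over 24–72 hours, from fewer cells that are just as active.

I'll read at 6, 24, 48 and 72 hours against time-matched uncoated chambers, and divide blank-corrected signal by DNA-derived cell number to see whether per-cell activity holds steady. Reports conflict, so I'll pilot this with our myoblasts before promising anything.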